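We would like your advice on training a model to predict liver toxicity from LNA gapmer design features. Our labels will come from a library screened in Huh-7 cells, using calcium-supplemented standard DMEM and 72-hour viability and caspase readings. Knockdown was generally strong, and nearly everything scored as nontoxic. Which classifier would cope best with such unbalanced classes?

Check the labels before choosing a classifier, because it would learn any false negatives. Glucose-fed hepatoma cells can mask a hepatotoxic gapmer by making ATP without healthy mitochondria. Rescreen in glucose-free medium with 10% FBS, 9 mM added CaCl₂ and 10 mM galactose, which removes that escape. Pick the exposure between two and five days that best separates known toxic and tolerated oligos, then relabel from dose-dependent death or caspase activation relative to untreated galactose wells. Predictive accuracy is unestablished, so test the new labels against known animal outcomes before training.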